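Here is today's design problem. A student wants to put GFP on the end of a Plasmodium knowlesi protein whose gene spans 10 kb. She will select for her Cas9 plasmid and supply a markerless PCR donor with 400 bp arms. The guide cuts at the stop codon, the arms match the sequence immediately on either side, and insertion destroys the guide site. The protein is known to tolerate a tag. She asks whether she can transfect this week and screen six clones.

Think about when 400 bp arms become a handicap. It happens when they lie kilobases from the break, as they would if she deleted this whole gene with one central cut. She could then expect only around one survivor in seven to be edited. We would tell her to go to 800 bp before considering another guide, because that brings the fraction back to about half.

But where are her arms? They sit right beside the cut. The length of the gene is irrelevant, and doubling the arms would gain her very little. She should use the donor she has.

She can plan on roughly three quarters of survivors being edited, although loci vary. Once the culture has recovered, she should count the green fraction at a stage when the protein is expressed, and call it p. The number of clones for a 95% chance of one positive is ln(0.05)/ln(1 − p), which rounds up to three at 0.75. Six is comfortable. She then checks both junctions and the absence of the untagged allele, as usual.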